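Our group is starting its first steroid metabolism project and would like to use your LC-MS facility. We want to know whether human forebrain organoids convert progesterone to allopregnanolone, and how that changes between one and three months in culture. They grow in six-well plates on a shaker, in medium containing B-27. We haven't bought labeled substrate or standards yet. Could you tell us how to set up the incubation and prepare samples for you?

Start with a pilot using carbon-13 progesterone, because B-27 contains unlabeled progesterone. Check with us before ordering it, along with deuterated allopregnanolone as internal standard and unlabeled progesterone, 5α-dihydroprogesterone, allopregnanolone, isoallopregnanolone and pregnanolone.

- Wash organoids into progesterone-free medium overnight, then incubate three to five per well in 2 ml with 100 nM substrate, still shaking.
- Collect 200 µl at 0, 2, 6 and 24 hours into glass vials, since steroids stick to plastic.
- Include organoid-free wells and a 1 µM finasteride control.
- Freeze medium and rinsed organoids separately at -80 °C and bring them on dry ice, with spare medium for calibration. We'll add internal standard and extract.

Then compare ages at one time within the linear range, using three independent batches and normalizing to protein.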